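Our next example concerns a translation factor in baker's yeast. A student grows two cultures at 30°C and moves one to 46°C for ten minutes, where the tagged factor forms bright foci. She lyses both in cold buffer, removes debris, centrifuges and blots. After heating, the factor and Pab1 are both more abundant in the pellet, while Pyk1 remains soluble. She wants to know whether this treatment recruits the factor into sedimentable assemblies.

Most of you would divide pellet signal by supernatant signal and compare heated with unheated cells, and you would be right. Crosslinking before lysis matters when fragile associations, such as those formed under mild heat, fall apart in the extract and a recruited protein seems absent. But her treatment was 46°C, which produces sturdy granules, and her factor evidently survived the preparation. She should calculate the ratios from her native samples, repeat with independent cultures, and report a reproducible increase as stable recruitment into sedimentable material at that temperature.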